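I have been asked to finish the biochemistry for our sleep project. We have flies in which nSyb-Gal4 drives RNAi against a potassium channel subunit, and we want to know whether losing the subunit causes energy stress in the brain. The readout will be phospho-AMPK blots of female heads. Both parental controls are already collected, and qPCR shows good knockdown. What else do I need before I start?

Most people would blot against the parental controls. But neither expresses a hairpin, and neuronal hairpin expression alone can roughly double or triple head phospho-AMPK. A second hairpin could simply repeat that effect, and qPCR cannot exclude it.

I will cross nSyb-Gal4 to a matched GFP hairpin, rear and blot everything together, and report knockdown signal divided by GFP-hairpin signal, with a confidence interval. Evidence for the artifact is thin and comes from males, so I will check its size in our females by dividing the GFP-hairpin signal by the driver-only signal.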